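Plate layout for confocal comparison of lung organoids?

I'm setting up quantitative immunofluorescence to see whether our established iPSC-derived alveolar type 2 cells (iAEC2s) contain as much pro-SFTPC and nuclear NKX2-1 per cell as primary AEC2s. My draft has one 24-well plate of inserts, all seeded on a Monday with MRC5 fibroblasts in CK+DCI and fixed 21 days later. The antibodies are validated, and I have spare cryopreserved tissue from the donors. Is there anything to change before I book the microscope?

A quick analysis of that plate would probably call your iAEC2s dim and heterogeneous, and wrongly blame their origin. MRC5 fibroblasts reduce both of your markers in iAEC2s inside a week, while a subset becomes transitional, expressing KRT17 without KRT5. Because the cells themselves change, imaging is as vulnerable as sequencing. Holding these fast growers for 21 days encourages further KRT8 and KRT17 expression.

Take the fibroblasts out of the iAEC2 wells and start those wells two weeks later.

On day 0, seed only the primary cells, which do need feeders. Each insert gets 5,000 sorted AEC2s plus 50,000 MRC5 cells in 100 µL of 1:1 Matrigel and medium. Grow them straight through, since passaging lowers SFTPC.

On day 14, seed 10,000 dissociated iAEC2s per insert in 100 µL of that mixture. Set up ordinary Matrigel droplets at 400 cells/µL too, so you can see any format effect. These feeder-free cultures are your benchmark. Throughout, replace CK+DCI every second day, using 500 µL below the membrane.

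On day 21, confirm comparable confluence and fix everything together. Prepare uncultured AEC2s from your spare tissue as well, because primary cells lose some maturity in culture.

Stain in one batch and keep acquisition settings constant. Identify epithelial cells by EPCAM, since selecting by SFTPC would discard the very cells that drifted. Add KRT17, KRT8 and KRT5 on parallel sections, and use a proliferation marker to compare cycling and noncycling cells separately. When reporting intensities, acknowledge that the groups differ in feeders and culture age.

Treat the dates as starting points for a growth pilot. Support for the feeder effect is narrow, covering a single iPSC line with one fibroblast line and medium. You can verify it by staining a few extra iAEC2 inserts for pro-SFTPC and KRT17 after seven days with MRC5.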